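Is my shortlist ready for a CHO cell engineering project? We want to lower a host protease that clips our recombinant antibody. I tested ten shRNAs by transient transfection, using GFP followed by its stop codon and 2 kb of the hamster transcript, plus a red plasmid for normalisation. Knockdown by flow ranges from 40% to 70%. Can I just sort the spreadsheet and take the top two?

**Accepted answer:** Sorting those numbers could reward closeness to GFP as well as potency. A 2 kb insert can mask silencing, and remote sites tend to suffer most, so even your 40% hairpin might be useful. Make individual reporters carrying about 400–650 bp of hamster sequence, with the sites close behind GFP's stop codon. Score each hairpin on the reporter containing its site, against that reporter's own controls, and then sort. The effect's size in CHO cells is uncertain, so measure native protease mRNA before making stable lines.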